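An enzyme that still works after losing a cysteine seems not to have used it. Yet that cysteine may be one of three that grip its iron-sulfur cluster. Rebuilding the cluster with plentiful iron and sulfur probably fills the damaged site anyway, whereas removing all three nearly abolishes activity. A function that survives an intervention may simply have been incompletely disabled.

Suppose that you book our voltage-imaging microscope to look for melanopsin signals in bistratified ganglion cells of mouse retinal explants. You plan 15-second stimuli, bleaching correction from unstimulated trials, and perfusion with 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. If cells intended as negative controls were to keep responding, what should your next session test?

Those controls are negative only if the inhibition is total, and any shortfall will masquerade as an independent response. DNQX may resemble the single cysteine replacement, leaving enough OFF transmission to suggest melanopsin input where there is none.

In electrode recordings from mouse flat mounts, this cocktail can leave cells hyperpolarized during light and bursting at its end, probably because GluK1 kainate receptors remain partly available. Experience varies between labs, and population spike recordings may not reveal it, so we advise checking under your imaging conditions.

Image the same cells before and after adding the GluK1 antagonist ACET at 1 μM, alongside time-matched explants without it. Measure the final five seconds and the offset separately. If ACET removes the response, include it in every melanopsin test.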